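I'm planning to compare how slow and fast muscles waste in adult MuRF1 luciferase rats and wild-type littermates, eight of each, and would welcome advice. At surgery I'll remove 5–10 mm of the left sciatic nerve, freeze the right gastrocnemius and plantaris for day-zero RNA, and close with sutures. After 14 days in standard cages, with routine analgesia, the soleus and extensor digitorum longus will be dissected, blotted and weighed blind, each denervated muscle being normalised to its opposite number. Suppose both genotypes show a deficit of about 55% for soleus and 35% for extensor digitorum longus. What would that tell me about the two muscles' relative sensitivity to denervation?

Your ratios depend on the right-leg muscles staying normal. Simply favouring that leg would probably add only a few percent to their mass, too little to explain a twenty-point gap.

Taking the right gastrocnemius and plantaris is much more serious. That is synergist ablation: the soleus is left as the main ankle extensor and will enlarge through hypertrophy and early swelling, roughly by 30–50% over two weeks. The extensor digitorum longus is a dorsiflexor and receives no comparable overload.

If the reference soleus grows by 30–50%, your measured ratio of 0.45 corresponds to a true loss of only about 33–42%. Growth of about 44% would erase the difference from the extensor digitorum longus entirely. Agreement between genotypes wouldn't help, because both undergo the same surgery.

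Those figures therefore wouldn't show that the soleus is more sensitive. It may be, but much or all of this gap would probably come from its enlarged reference. Take day-zero RNA from separate animals and leave the right leg intact or sham-operated. If the surgery is already done, compare the denervated weights with muscles from unoperated rats matched for age, sex, genotype and body size.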